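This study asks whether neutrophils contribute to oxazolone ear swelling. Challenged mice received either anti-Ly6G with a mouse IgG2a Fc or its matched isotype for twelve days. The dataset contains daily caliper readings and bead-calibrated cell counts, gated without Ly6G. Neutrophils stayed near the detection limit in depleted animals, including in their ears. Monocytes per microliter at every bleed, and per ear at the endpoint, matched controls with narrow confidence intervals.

The primary analysis will compare the change in ear thickness from baseline to day twelve between groups, using Welch's t-test and reporting the mean difference with its 95% confidence interval.

A second depletion regimen would be needed if the antibody had increased monocytes, since those cells could sustain swelling in place of neutrophils. In these animals, absolute monocyte numbers were tightly matched in both blood and ear. We will therefore proceed with the two existing groups and interpret any reduction in swelling as support for a neutrophil contribution.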